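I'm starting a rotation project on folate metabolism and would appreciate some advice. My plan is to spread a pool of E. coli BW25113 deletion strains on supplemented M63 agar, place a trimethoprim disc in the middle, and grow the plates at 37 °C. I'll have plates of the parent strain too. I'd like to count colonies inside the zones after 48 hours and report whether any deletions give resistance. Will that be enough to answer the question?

Yes, your schedule is suitable. The drugs that need a longer wait in this kind of screen are sulfonamides, such as sulfacetamide and sulfamethoxazole. Their resistant colonies emerge slowly within the zone, so those plates are given a week. Your disc contains trimethoprim. Although it also blocks folate synthesis, experience with laboratory E. coli on your medium and at your temperature is that its resistant colonies are visible by 48 hours.

Spread the pool and the parent at matching densities, and use the same disc dose and position throughout. After two days, photograph the plates and count the colonies inside each zone, using the parent plates to judge background. Pick the candidates, streak them to single colonies, and retest them next to the parent with the same two-day incubation. You can then identify the deletions in those that pass.

There is no need to occupy the incubator for five more days. If the library zones are empty at 48 hours, write "no resistance detected" and move on.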